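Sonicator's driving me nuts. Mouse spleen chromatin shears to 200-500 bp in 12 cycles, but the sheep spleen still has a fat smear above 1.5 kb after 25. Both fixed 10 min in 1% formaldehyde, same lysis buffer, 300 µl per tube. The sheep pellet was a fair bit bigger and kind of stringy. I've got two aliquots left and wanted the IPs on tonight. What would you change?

My bet is that the sheep sample is too concentrated. A big, stringy pellet suggests released DNA is making it viscous, which shears badly, so dilute it before adding cycles.

- Take one aliquot, dilute it three- to fourfold in lysis buffer, and pipette or Dounce until smooth. Leave it on ice for 10 minutes and split it into 300 µl tubes.
- Remove samples at 8, 12 and 16 cycles, keeping the bath cold and avoiding foam.
- Reverse crosslinks before judging size, since crosslinked chromatin runs misleadingly high. For a quick check, use RNase, then proteinase K with 200 mM NaCl for an hour or two at 65°C, and column purify.

If dilution barely helps, suspect connective tissue, which sheep spleen has much more of. Dounce the second aliquot in detergent-light buffer, pass it through a 70 µm strainer and pellet the nuclei before lysis. If clean, dilute nuclei still resist, try 0.5 to 1% SDS for shearing, then dilute to 0.1% for the IP and match the mouse conditions.

Spin at 16,000 g for 10 minutes and check the supernatant. If most is 200 to 700 bp, set up tonight's IPs with matched chromatin amounts. Otherwise, hold it on ice overnight and keep the last aliquot frozen until the test works.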